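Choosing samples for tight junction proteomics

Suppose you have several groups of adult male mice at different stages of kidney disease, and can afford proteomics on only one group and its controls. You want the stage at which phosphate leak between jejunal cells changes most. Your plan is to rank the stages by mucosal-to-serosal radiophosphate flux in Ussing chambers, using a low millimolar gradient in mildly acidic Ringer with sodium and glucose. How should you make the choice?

The ranking needs a measure of passive permeability. In healthy jejunum under these conditions, absorption at 2 mM is larger than flux down the opposite gradient. Counting all of it as leak inflates permeability, and could select the wrong stage if disease alters the surplus.

1. Raise the gradient to about 70 mM, where flux is far larger and similar both ways. If the surplus comes from a carrier, as seems likeliest, saturation will cap it while diffusion continues to climb.

2. Equilibrate the tissue for 30 minutes in oxygenated Ringer at 37 °C and pH 6.0, so that it settles after mounting. Clamp it to 0 mV to remove any electrical driving force.

3. Add NaH₂PO₄ and tracer to the donor bath. Sample the receiver at 0, 60, 90 and 120 minutes, which lets you see whether transfer is steady.

4. Convert counts to moles using donor specific activity. Divide the transfer rate by exposed area and donor concentration to obtain a permeability that can be compared between animals.

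5. If you also want a low concentration, run matched tissue with both gradient and tracer reversed, again at 0 mV. Diffusion has no preferred direction under these conditions. Agreement supports mostly passive flux, though it can conceal a small active part.

6. Where absorption is larger, try sodium-free buffer or an inhibitor of the phosphate transporter NaPi-IIb. If that closes the gap, divide blocked or reverse flux per area by donor concentration to estimate passive permeability. Otherwise, record only total permeability and leave it out of the ranking.

7. Compare each stage with its controls at 70 mM. This exceeds normal luminal phosphate, so the values do not give the passive share in a living mouse. Send the stage with the largest well-supported permeability change for proteomics.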